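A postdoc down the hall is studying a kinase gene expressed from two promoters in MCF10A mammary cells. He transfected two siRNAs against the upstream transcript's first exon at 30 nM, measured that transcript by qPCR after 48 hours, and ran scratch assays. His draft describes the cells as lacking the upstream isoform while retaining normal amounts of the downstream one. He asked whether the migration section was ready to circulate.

My review was that "normal amounts" needs a measurement. Even with its own promoter and no matching sequence, a sibling isoform often goes up with one siRNA and down with another. The shift is reproducible and usually smaller than the target's, so he should expect an altered balance. Its cause is unsettled, and only measurement will give its size.

I asked him to add two more siRNAs and assay both isoforms and a common exon for each, across three transfections. He needs independently transfected non-targeting controls to judge scatter, plus an all-isoform pool.

From 2^(−ΔΔCt), he should tabulate upstream level T, downstream level S and T/S. The common exon should read near fT + (1 − f)S, with f the upstream fraction at baseline. An siRNA remains useful if the upstream transcript falls and clearly outpaces any downstream decline.

He can best credit migration changes to the upstream isoform if they hold regardless of the sibling's direction and differ from downstream knockdown. Until then, sibling shifts and off-target effects remain open explanations.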